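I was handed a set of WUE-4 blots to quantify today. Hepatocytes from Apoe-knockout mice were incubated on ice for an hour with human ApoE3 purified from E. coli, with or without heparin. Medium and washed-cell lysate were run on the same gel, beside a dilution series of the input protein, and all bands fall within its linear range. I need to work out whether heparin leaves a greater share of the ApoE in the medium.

I should use ordinary densitometry on these blots as they stand. WUE-4 under-reads sialylated ApoE, so I would want paired neuraminidase and mock digests if cells were making the protein and could sialylate it differently between compartments or treatments. Here, all the ApoE came from E. coli and carries no sialic acid, and the knockout cells contribute none of their own. I will read each band against the dilution series, scale to the whole well, and compare medium / (medium + lysate) with and without heparin.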